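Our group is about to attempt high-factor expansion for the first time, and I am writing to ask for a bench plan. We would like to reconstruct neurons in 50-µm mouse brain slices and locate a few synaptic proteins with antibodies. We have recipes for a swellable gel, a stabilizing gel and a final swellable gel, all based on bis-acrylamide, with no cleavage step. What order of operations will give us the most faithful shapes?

The main thing to add to your recipes is a quench before each re-embedding. In mouse brain this improves expansion fidelity. That judgment comes from working with these gels and has not been put into numbers, but you should make the step routine.

Going directly from gel to gel assumes that the earlier one is chemically finished. In fact, some cross-linker has reacted at just one of its two vinyl groups, and the other cannot be rinsed away and can join the next polymerization. The quench may work by using up those groups, or by loosening the gel and remaining tissue. You do the same thing in either case.

1. Anchor and embed the slice in the first swellable gel, following your recipe.
2. Denature it and let it expand about fourfold in water.
3. Make up 0.2% ammonium persulfate and 0.2% TEMED in ultrapure water, with no monomer. Incubate the gel in this for 2.5 hours at 37 °C with gentle agitation.
4. Wash in water for 30 minutes at 37 °C, and wash again at room temperature.
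5. Apply your antibodies now and post-fix them. Several immunolabels handled this way remain usable after the second quench.
6. With the gel expanded in water, move it into the stabilizing monomer, then cast and wash that gel. Should a soak set prematurely, check whether you quenched in the same well. Leftover initiator is a likely culprit, and changing wells is the first remedy to try.
7. Repeat steps 3 and 4 in full, since the stabilizing gel has leftover vinyl groups of its own.
8. Soak in the final swellable monomer and polymerize.
9. Expand in water, expecting roughly 15-fold overall. Measure the actual factor and image.

Reserve about 3.5 hours for each of the two treatments, and include both from your very first batch.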